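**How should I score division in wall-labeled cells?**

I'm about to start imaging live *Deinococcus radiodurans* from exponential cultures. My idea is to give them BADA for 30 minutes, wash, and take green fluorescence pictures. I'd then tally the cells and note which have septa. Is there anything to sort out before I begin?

A quick tally from those pictures could give you too few cells and too few septa. That pulse labels the outside wall but can leave the wall between sisters dark, so a pair looks like one undivided cell. This happens in newly separated pairs, and probably at other stages as well.

Add Nile Red, which shows the septa by staining membranes. Give the cells 15 minutes with 31 µM BADA in TGY2x, shaking at 30 °C, then add 15 µM Nile Red for 15 more. Wash in medium and image right away. The red is noisier, so look at it separately from the green.

If you hope to drop the second dye later, test that first. Split a culture, giving half both dyes and half only Nile Red. Find settings at which the latter shows no green septa. In unselected double-stained cells, mark closing and completed septa from green alone, then compare with red. If green finds them all, it suffices for locating septa under your conditions. If it misses any, keep both dyes.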